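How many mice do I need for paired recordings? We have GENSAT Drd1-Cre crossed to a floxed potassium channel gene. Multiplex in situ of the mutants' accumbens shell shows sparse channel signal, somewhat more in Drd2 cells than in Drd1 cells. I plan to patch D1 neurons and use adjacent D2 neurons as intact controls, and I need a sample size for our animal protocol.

Establish that those controls are intact before calculating power. This driver can strip the mRNA from most shell D2 neurons too, shrinking your contrast. Evidence across alleles is thin, so hybridize your mutants alongside Cre-negative and germline-null tissue and score blind. For each cell type, retention is (mutant − null) / (Cre-negative − null), using positive fractions. The null matters because around a fifth of cells lacking the gene can still score positive. Unless D2 retention approaches one, drop the pairing. Either way, budget for recordings from matching cell types in Cre-negative littermates.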